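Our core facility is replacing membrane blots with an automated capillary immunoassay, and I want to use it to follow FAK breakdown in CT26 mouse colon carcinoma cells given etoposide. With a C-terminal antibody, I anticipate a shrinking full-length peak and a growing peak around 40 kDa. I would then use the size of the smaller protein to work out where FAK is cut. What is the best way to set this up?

Find out whether the small peak needs FAK before converting its size into a cut position. Etoposide-treated CT26 cells raise FRNK as active FAK falls. FRNK matches FAK's C-terminus but is made from its own transcript. A capillary instrument still relies on size and antibody binding, so it can no more tell FRNK from a similarly sized fragment than a membrane can.

Make a CT26 derivative that lacks FAK but keeps the internal transcription unit. The Fak exon 15 knockout is the design to follow. Verify that the full-length peak is absent, then run vehicle-treated and etoposide-treated samples beside the parental line at equal loading. If the small peak still grows, it cannot be a piece of FAK.

Next, use RT-PCR to look for induction of FRNK's unique noncoding exon. Confirm the assignment by deleting the Frnk-specific noncoding region, which should remove the peak while leaving FAK at treated parental levels.

Integrate the two peaks separately, and pursue a cleavage site only for signal that depends on FAK being present.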